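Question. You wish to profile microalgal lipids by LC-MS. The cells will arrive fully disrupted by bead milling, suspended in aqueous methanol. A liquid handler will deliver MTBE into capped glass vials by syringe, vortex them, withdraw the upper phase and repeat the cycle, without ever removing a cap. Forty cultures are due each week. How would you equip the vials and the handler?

Model answer. Tough algal walls would normally be the concern, but milling has already broken them. More important is that each seal gets stabbed several times and drenched in between. Damage to a laminate lets solvent into its inner layers, so all of them must tolerate that solvent.

With a standard PTFE/silicone septum, the facing fractures and MTBE draws polysiloxanes from the backing. This is established for plasma and likely for algae, where it could depress lipid signals and make the profile look poorer than it is.

Choose discs made solely of PTFE, which can bring these peaks down over a hundredfold. Pair them with a conical side-port needle, because blunt needles can cut plugs that block the syringe. As the holes stay open, keep the queue short and at about 4°C. Before committing cultures, put blanks with both closures through the complete cycle. The polysiloxane peaks, 74.019 Da apart, should be far weaker with the discs.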